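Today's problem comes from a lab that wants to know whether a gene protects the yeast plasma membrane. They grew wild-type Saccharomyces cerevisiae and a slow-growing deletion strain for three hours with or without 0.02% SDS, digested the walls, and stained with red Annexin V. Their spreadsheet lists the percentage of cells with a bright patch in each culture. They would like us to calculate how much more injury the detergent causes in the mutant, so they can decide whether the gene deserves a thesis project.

A patch forms wherever Annexin V finds exposed phosphatidylserine. That happens at wounds, but it also happens at bud scars, the marks of earlier divisions. About half the cells in a growing culture have a scar, so the background could reach tens of percent.

Can we just subtract the untreated value? No, because SDS may shift the proportion of mothers differently in each strain. Also, a mother that already stains adds nothing to the count when she is wounded. We need new images that show the scars.

Grow both strains again, treated and mock. Digest in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60 to 90 minutes at room temperature, adjusting for each strain so the probe gets in and scars survive. Stain with red Annexin V for 20 minutes, follow with Calcofluor white for chitin, and image both channels through the whole cell.

Now comes the step that matters most. Reject a patch on a chitin ring, because that is a scar. Keep a patch on a chitin spot, because wounds collect chitin too. Tally lysed or uniformly stained cells separately. Calculate 100 × (cells with at least one patch outside scars) / (all cells scored), then compare the rise over mock between strains.

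Evidence for scar staining is limited, so verify that mock patches mostly sit on rings and added patches on spots.

Finally, confirm leakage. Give undigested cells 15 minutes in DAPI medium with nothing, SDS, 20 mM EGTA, or both. Wounds appear to reseal quickly using calcium, so expect SDS alone to reveal only a small share. High uptake only with both supports wounding and repair, although EGTA may itself sensitize cells.

Base the thesis decision on the corrected comparison, and call it phosphatidylserine exposure outside scars. It does not count every cell ever injured.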